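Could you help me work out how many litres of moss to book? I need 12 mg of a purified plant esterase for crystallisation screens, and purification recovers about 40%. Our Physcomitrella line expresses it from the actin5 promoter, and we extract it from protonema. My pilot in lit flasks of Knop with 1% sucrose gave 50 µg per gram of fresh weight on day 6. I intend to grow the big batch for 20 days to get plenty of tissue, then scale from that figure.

Hold the booking until you have a yield measured at harvest in sugar-free medium. Your figure suggests 600 g of tissue, but assumes that esterase content holds until day 20. With actin5 in illuminated moss, 1% sucrose can leave the first week looking normal and then eliminate nearly all the product. You could grow all 600 g and have almost nothing to purify.

1. Repeat the pilot without sucrose. Use Knop with microelements and 1 g/L MES, pH 5.5, in the light, starting at about 100 mg dry weight per litre. Do not substitute glucose, which can also slash product without improving growth.
2. Compare untreated moss with moss given 10 µM 1-naphthaleneacetic acid, using at least three cultures per condition. This auxin can raise product per gram severalfold. Both it and sugar induce caulonema, so the microscope cannot pick your winner.
3. Compare auxin addition on day 3 with addition on day 5 or 7. Early dosing can help, depending on how the vessel is run.
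4. Follow biomass, nitrate and tissue esterase through day 20. Sample closely around days 7–9, when batch reactors tend to peak. Untreated sugar-free flasks may keep improving for much longer.
5. Multiply esterase per gram by harvested fresh weight, and choose the condition and day with the greatest total. Auxin can reduce biomass, so content alone overstates its benefit. Browning and exhausted nitrate warn of decline, but do not count on a nitrate feed to stop it.
6. Confirm the yield in your production vessel. You need 12 ÷ 0.40 = 30 mg before purification, so divide 30 mg by the measured yield in mg/L and add a margin for variation.

The sugar evidence rests on a single line and protein. To see whether your esterase behaves likewise, carry three sucrose flasks beside the controls all the way to day 20.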